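Repeating a procedure cannot reveal an error that every repeat inherits. When cancer survival is related to a barely expressed gene, one processing pipeline can give a tidy estimate, while another supports a different conclusion for the same patients, possibly because it assigns the scarce sequencing reads differently. Neither confidence interval includes the choice of pipeline.

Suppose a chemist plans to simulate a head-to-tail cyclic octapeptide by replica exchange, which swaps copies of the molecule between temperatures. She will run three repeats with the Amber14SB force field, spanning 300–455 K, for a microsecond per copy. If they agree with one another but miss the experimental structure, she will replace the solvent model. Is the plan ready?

Her three repeats amount to one pipeline, so whatever it gets wrong can come back three times. Here the obstacle is known: escaping a ring shape can require neighbouring backbone ψ angles to flip together, which may hardly happen even at 455 K. All three runs could stick in one wrong shape, and she would discard a blameless solvent model.

The plan needs separate tests of a higher temperature ceiling, another sampler such as simulated tempering, and Amber96 ψ parameters. If the hotter ceiling alone depletes the shape at 300 K, trapping is implicated. To predict the structure, she should run both force fields with both samplers, pool equal numbers of 300 K frames and take the largest cluster, because wrong shapes tend to vary between protocols while the native one recurs.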